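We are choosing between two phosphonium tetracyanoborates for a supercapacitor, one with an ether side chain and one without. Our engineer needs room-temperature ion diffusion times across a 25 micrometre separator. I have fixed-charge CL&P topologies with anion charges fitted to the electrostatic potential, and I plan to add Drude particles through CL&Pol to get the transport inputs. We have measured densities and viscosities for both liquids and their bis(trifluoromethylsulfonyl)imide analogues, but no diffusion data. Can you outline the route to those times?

Your times depend heavily on the anion charges. Potential-fitted charges such as CHELPG can behave well in CL&P yet cause tetracyanoborate to cluster in CL&Pol, which could make your estimates about four to seven times too long. Use atomic dipole moment corrected Hirshfeld (ADCH) charges, which come from partitioning the electron density.

1. Optimize the anion, export its wavefunction and run the ADCH analysis in Multiwfn. Take the corrected values, since plain Hirshfeld charges are only an intermediate.
2. Average the carbons and the nitrogens separately, and impose q_B + 4q_C + 4q_N = −1. Do not scale the charges.
3. Put them in both topologies, then add the Drude particles. Each core and its Drude must together carry the atom's ADCH charge.
4. Scale Lennard-Jones well depths for cation–anion pairs alone, and read the generated coefficients to confirm it. Scaling like-ion pairs too lowers the density and can make your times ten to twenty times too short.
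5. Run each liquid at 298 K. Look in the anion–anion radial distribution function for close contacts that have grown relative to CL&P, and compare the density with yours.
6. Simulate the imide analogues with their usual charges. Lacking diffusion data, check that the less viscous liquid of each pair diffuses faster. A correct ether-versus-alkyl ranking is insufficient, because faulty charges can preserve it.
7. If you see clustering and sluggish motion, rerun with only the anion charges changed. If you see low density and rapid motion, revisit step 4 first.
8. After these checks, obtain each D as one sixth of the long-time slope of the mean squared displacement. Estimate t ≈ L²/(2D), with L = 25 micrometres, and have your engineer allow for pore tortuosity.

Keep the checks even if time is short. The evidence extends only to a narrow set of phosphonium tetracyanoborates at 298 K, and the cause of the clustering is unproven.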